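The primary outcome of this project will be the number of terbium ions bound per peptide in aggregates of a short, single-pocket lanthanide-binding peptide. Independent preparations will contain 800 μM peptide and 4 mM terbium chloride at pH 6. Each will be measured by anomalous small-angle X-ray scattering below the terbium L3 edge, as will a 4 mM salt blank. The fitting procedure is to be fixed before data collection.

Aggregates will be modeled as spheres containing peptide–terbium complex, peptide-free terbium chloride and water. A homogeneous sphere is unsuitable because it assigns all enriched metal to peptide, inflating the ratio roughly tenfold despite blank subtraction.

Nonresonant, cross and resonant terms will be fitted jointly. We will vary the complex's ions per peptide, both solute phases' densities and volume fractions, particle concentration and size distribution. Because phase contributions can trade off, the result will be presented as a model-based estimate. The primary outcome is defined as the peptide phase's ratio alone.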